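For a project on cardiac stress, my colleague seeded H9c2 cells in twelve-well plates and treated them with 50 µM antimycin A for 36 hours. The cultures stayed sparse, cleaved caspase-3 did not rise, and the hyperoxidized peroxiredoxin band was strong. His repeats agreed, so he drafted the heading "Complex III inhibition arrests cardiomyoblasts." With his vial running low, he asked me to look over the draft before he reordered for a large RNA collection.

My review was that the heading is premature and that he should save what remains in the vial. At this dose, H9c2 arrest can belong to a single lot of antimycin, a fermentation-derived mixture. Other lots can leave proliferation nearly intact while producing the same peroxiredoxin band. His repeats show only that his material acts consistently, and a saturating dose leaves room for additional activities.

I recommended the following work, with the first two steps taking priority.

1. Record the old lot number and buy two different lots, so that at least two suppliers are represented.
2. Put all three beside vehicle in each independent experiment, at several doses up to 50 µM. Check by oxygen consumption that inhibition lasts the full 36 hours.
3. Keep to one batch of serum, then confirm with a second, since serum can influence density under antimycin.
4. Count starting and final nuclei, take log2(final/initial), and give each lot's doublings minus those of vehicle. Measure EdU incorporation too. Add Annexin V/7-AAD, because caspase-3 can miss mild death. Avoid relying on MTT, since antimycin enlarges these cells.
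5. Load all lots on the same gel for ATF4, CHOP and HO-1. Much stronger induction by his original material would be a warning, although no numerical limit has been validated.

He can keep the heading if the lots all cause arrest at doses that stop respiration, preferably backed by myxothiazol. If one suppresses respiration throughout and the cells still multiply, he must drop it and show the conflicting lots individually.

The RNA collection should wait for a pilot. He should expect replacement material to give denser cultures, perhaps close to controls, and seed so that unrestrained growth will not overcrowd the dishes. The evidence is too narrow to say how often lots differ, or whether impurities, congener ratios or potency are to blame.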